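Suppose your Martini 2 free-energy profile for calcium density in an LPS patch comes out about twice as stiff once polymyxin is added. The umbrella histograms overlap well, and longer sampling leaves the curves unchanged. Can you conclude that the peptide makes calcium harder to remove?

The likely cause is freezing, which those checks don't test. Martini 2 patches lock up as calcium leaves, and polymyxin reduces the depletion required. Atomistic simulations stay mobile and soften a little, though they differ in parameters as well as resolution.

To diagnose it, plot each window's mean lipid A phosphate fluctuation against calcium density at every loading. Look for values below the unbiased, peptide-free level, together with sharp spots in averaged headgroup water maps. Label comparisons that include frozen windows as confounded, and withhold your conclusion unless another force field backs it.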